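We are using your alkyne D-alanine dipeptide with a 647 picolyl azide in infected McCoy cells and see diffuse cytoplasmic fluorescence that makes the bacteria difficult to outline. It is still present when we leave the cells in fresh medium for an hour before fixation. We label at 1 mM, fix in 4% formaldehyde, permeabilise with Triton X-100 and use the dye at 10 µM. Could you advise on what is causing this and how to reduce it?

The likeliest cause is dye sticking nonspecifically to the fixed cells. Far-red dyes often do this at 10 µM, and picolyl azides are efficient enough to use at much lower concentrations. Free dipeptide should largely wash out during your chase and permeabilisation, so keep it at 1 mM for now.

To check, stain uninfected cells with and without dipeptide, plus a no-dipeptide coverslip without copper and another without dye. Image them all at the same settings and compare with these possibilities, likeliest first:

1. Background that needs dye but neither dipeptide nor copper is dye sticking. Try 0.5, 1 and 2 µM, block with 3% BSA for 30 to 60 minutes before the click, and wash four times for ten minutes in PBS with 0.1% Tween 20 afterwards. Use a sulfonated dye if yours is not one.

2. Background that needs copper but not dipeptide is a side reaction with cell proteins. Lower the dye and limit the reaction to 15 to 30 minutes. A reasonable starting mix is 0.2 mM copper sulfate premixed with 1 mM THPTA, with fresh 2.5 mM sodium ascorbate added last.

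3. Background that needs dipeptide is probe retained in the host cells. Try 0.25 to 0.5 mM and rinse three times before fixing. Five minutes in cold methanol is also worth trying, since formaldehyde can fix free probe in place through its amine.

4. Background without dye is autofluorescence or bleed-through from another stain. This is less common at 647 nm, but check your filters and acquire channels sequentially.

Include infected, labelled cells in the dye titration and choose the best contrast. I would drop the one-hour chase, as it can cost you bacterial signal.

If the haze persists, switch to a 488 picolyl azide. For outlines, add an antibody against the bacteria after the click. If these are Chlamydia, use anti-MOMP, because the dipeptide mainly marks the division plane and will not outline the whole cell.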